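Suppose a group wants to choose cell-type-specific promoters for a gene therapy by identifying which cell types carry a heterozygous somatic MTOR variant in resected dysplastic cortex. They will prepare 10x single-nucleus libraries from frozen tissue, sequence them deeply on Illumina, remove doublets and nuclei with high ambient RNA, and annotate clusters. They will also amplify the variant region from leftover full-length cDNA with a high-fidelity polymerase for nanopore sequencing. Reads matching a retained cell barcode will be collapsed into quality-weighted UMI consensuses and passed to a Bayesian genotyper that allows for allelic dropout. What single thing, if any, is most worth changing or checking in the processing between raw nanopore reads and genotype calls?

A genotype call depends on reading the base correctly, assigning it to the right nucleus and counting each original molecule once. High-fidelity amplification and quality-weighted consensus deal reasonably with base errors in well-covered families. Failure to capture the mutant allele will be common in nuclei, but the genotyper allows for that, and your filters reduce doublets and ambient RNA.

The barcode and UMI are less protected. A nanopore error in the barcode can move a read into a retained nucleus, including a read from an empty droplet or a discarded nucleus, especially if matching tolerates mismatches. An error in the UMI can split one molecule into several apparently independent ones. During reamplification, incomplete products can also prime on other templates, joining an MTOR allele to another molecule's barcode and UMI, which polymerase fidelity does not prevent.

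Where those reads land determines the damage. A stray read joining a real, well-covered MTOR family is usually outvoted. One that founds its own family has nothing to outvote it, passes the barcode filter and reaches the genotyper as a clean molecule. With few MTOR molecules per nucleus, that can be enough to call a carrier, and allowing for dropout offers no protection. Mutant molecules from a truly affected population could thus make an unaffected cell type look worth targeting.

The deep Illumina data provide an independent record of which molecules existed, because both libraries derive from the same amplified cDNA. Requiring agreement will lose some real molecules and will not catch every early chimera between MTOR templates, but those losses mainly leave nuclei uncalled, whereas false carriers could misdirect promoter choice.

The risk most worth addressing is therefore spurious molecules admitted on the cell barcode alone. Before building consensuses, match each read's barcode and UMI jointly to a pair assigned to MTOR in the Illumina data, allowing a small edit distance only when the match is unambiguous, and genotype from those families.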